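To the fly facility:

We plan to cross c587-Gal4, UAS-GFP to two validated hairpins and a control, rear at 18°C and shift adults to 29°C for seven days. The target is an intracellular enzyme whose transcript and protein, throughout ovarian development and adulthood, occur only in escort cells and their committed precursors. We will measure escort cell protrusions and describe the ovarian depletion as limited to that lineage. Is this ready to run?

Reply:

We pause over any claim of restricted knockdown, because a reporter can stay dark where a driver still works. With c587, RNAi also removes protein from GFP-negative cap cells, even after cool rearing, probably because silencing needs less Gal4 than fluorescence does.

That requires the unlabelled cells to have a transcript to silence, however. Yours is never made in cap cells or other ovarian lineages, so hairpin produced there has none of it to remove. Your description holds, and we can set up all three crosses on the schedule you propose.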